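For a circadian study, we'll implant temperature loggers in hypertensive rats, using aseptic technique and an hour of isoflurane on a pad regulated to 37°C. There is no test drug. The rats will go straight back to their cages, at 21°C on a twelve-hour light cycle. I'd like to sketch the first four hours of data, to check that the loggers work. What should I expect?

Fever from wound infection is unlikely so soon after aseptic surgery.

Your trace begins just as outside help ends, however. A value that was steady under automatic control says little about whether the body can hold it alone, and if its regulation returns slowly, the value drifts before recovering.

Isoflurane promotes heat loss and suppresses heat production, and the impairment probably outlasts unconsciousness. If you sketch a flat line, you may reject good loggers for reading low.

Draw a fall from 37°C to about 34.5°C at roughly 45 minutes, then a gradual return over a few hours, with that timing approximate. This happens without any test drug, and despite isoflurane's quick elimination. Make the group average slightly shallower, because rats reach their minima at different times.

Check the loggers in a water bath beforehand instead, and limit the dip by standing each cage half over a 37°C mat for about six hours. Sample every five minutes through 24 hours, and extend warming for any rat that cools again.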